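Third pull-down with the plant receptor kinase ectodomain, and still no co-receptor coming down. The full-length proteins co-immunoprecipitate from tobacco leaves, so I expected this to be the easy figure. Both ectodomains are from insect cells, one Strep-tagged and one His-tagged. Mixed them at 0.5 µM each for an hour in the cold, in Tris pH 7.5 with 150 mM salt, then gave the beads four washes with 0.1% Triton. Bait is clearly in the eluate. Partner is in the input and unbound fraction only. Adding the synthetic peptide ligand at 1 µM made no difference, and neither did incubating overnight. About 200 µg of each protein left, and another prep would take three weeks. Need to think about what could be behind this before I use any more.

My best bet is the pH. These ectodomains normally meet in the apoplast at about pH 5 to 6, and several plant peptide receptor complexes assemble poorly at 7.5. The co-IP could have preserved a complex already formed in the leaf. Three other possibilities remain, in this order:

- The complex dissociates during washing. Without membrane anchors, 0.5 µM may be well below the Kd, so I need more concentrated protein and ligand in the washes.
- The peptide is inactive. I should check whether it needs sulfation, hydroxyproline or a precise terminus, and test it in a plant response assay.
- One ectodomain is aggregated or its tag obstructs binding. I'll review the gel filtration traces and, if they're clean, try capturing through the other tag.

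First I'll compare MES pH 5.5 with Tris pH 7.5, each with and without 20 µM peptide, using 3 µM of each protein in 20 µL. At roughly 70 kDa, that costs 17 µg of each altogether. Strep and nickel capture both weaken in acid, so I'll check bait retention beforehand and use pH 6 or anti-tag beads if necessary. Two quick washes in matching buffer, peptide included, will do.

If that's blank, I'll try SPR or BLI at acidic pH, which avoids washing, before suspecting a missing component or a need for the transmembrane and kinase domains. I'll start the next prep now as insurance.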